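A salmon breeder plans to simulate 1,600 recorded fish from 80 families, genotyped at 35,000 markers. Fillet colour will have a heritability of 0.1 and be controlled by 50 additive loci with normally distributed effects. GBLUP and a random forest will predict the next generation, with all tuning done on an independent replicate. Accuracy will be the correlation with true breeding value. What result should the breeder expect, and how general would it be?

Model answer: Leakage from tuning is the obvious concern, but the independent replicate removes it.

More telling is the tiny number of causes relative to predictors. Where influence is very unequal, a procedure that assumes it to be uniform draws almost no benefit, whereas one that searches for strong predictors may draw a good deal.

In these fish, variation in effect size and allele frequency should leave a handful of loci with much of the genetic variance. GBLUP shrinks all marker effects under one prior, and the forest can return repeatedly to the informative regions. Predicting a certain GBLUP victory because the trait is additive would therefore underrate the forest.

In livestock simulations, a tuned forest can beat GBLUP at about 50 additive QTL, probably for this reason. It is also a feature of those simulations, though not one that the argument predicts, that 1,000–2,000 records and a heritability of 0.1 favour the forest. A modest forest lead is thus a reasonable suspicion for salmon, whose family structure and linkage disequilibrium could shift the threshold.

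To settle it, the breeder should fit both models to about 20 common replicates at each of 50, 100 and 5,000 QTL, and calculate paired differences with standard errors. If the pattern carries over, the forest should lead only at the sparse end, losing accuracy as QTL are added while GBLUP stays nearly level.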